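The worm C. elegans wears a cuticle so tough that people soften it with warm detergent and a protein-digesting enzyme. They recover plenty of RNA, but in pieces. Probably the worm's own nucleases are cutting it while the slow treatment is still getting in.

Now think of a biochemist who leaves cell extract with beads for hours to catch binding partners. A truncated protein can degrade in that time, possibly through the proteasome, the cell's disposal machinery. Little partner is caught, and the missing region is wrongly declared essential. In both cases, the sample runs its own reactions while we run ours.

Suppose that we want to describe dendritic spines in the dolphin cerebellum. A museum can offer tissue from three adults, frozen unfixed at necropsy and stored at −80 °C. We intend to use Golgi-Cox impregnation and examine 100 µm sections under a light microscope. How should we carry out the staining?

Notice that a slow reagent must enter material whose enzymes have never been stopped. Wherever that happens, some of the target can be gone before the reagent arrives. Our slab is the worm, and its spines are the RNA. If we warm it to help diffusion, we may announce that dolphins have remarkably smooth dendrites.

The worm can be milled in moments, and the extract given an inhibitor. We need intact tissue and weeks of staining, so we use temperature. Thawed, unfixed human brain digests itself during warm impregnation, and staining near 0 °C reveals about four times as many neurons, with many more spines and somewhat shorter visible dendrites. For dolphins that is a reasonable suspicion, so test adjacent 3 mm pieces, one at room temperature and one in ice water, for 30 days. If the iced piece shows more neurons and spines, stain the rest on ice.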